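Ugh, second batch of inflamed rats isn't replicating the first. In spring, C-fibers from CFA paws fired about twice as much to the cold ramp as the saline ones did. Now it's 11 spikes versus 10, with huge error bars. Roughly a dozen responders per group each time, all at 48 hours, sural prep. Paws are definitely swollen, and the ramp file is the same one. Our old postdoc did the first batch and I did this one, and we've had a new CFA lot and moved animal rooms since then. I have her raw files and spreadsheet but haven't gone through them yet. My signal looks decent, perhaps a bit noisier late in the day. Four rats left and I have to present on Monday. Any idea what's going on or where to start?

The two batches may not really disagree. With a dozen variable responders per group, chance can inflate a twofold effect or hide one. Start with her files before using any rats.

Plot every fiber by rat for both batches. If two or three big responders or one animal carry the spring result, it was fragile. Compare the CFA-to-saline ratios and their confidence intervals, treating the rat as the replicate.

Next likeliest is that you sampled or scored differently. Ask whether she searched with cold, which favors strong responders, or by poking, which misses mechanically insensitive cold fibers and can miss rare mechanosensitive ones. If the searches differed, split your plot by method. Compare von Frey thresholds, though a match won't rule out different sampling. Among units found by poking, compare the fraction responding, since recruiting weak responders can pull the CFA mean down. Then rescore both batches blind with one responder criterion and counting window. While you're there, check for spikes lost in your late-day noise and overlay the measured temperatures, including baselines, because the same ramp file doesn't guarantee the same cooling.

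The CFA lot and room come last, given the swelling, though you can compare paw thickness if she logged it.

Four rats won't settle this, so save them to pilot any method difference you uncover, with an acetone test before recording. On Monday, show both batches side by side and say the effect hasn't replicated so far, with the sample size a proper test needs.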